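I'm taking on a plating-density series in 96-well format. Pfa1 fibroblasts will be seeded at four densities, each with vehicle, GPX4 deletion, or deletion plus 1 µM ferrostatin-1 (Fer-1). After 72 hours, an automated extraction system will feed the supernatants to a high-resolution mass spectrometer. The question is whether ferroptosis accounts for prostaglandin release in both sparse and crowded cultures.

What would complete rescue look like? My instinct is to look for the Fer-1 curve lying on the vehicle curve. But three days at this concentration lowers prostaglandin release even in healthy Pfa1 cells, so overlapping curves could conceal a remaining response to deletion.

I need a Fer-1-only curve covering all four densities. I'll count cells at harvest in those wells and the vehicle wells, since equal seeding doesn't guarantee equal final numbers. The sparse wells need particular attention, because a baseline near the quantification limit leaves no room to see suppression.

I'll also reserve wells for medium without cells and incubate them on the same plate. Medium carries oxylipins, many of which living cells use up, so I'll count a prostaglandin as showing net release only when it exceeds both those wells and the matching live culture.

At each density where Fer-1 reduces the baseline, I'll read rescue against the Fer-1-only point. Where the baseline is too low to measure, I'll pool more supernatant before making that call.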